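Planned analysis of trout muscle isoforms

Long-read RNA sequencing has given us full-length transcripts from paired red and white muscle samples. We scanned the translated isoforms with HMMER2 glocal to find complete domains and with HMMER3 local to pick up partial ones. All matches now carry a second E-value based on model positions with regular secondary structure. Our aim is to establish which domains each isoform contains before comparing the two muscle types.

Once scoring is restricted to fold-critical positions, the incorrect superfamily matches that HMMER3 local reports tend to have smaller E-values than those HMMER2 glocal reports. Filtering both alike could make spurious local matches look like domains shortened by splicing. Program-specific calibration will therefore precede any isoform comparison.

1. We will link reference superfamilies of known structure to every model representing them, setting some superfamilies aside for validation.
2. Both pipelines will scan the reference sequences against the complete library. Matches outside the linked models will count as negatives.
3. For each pipeline, we will plot the proportion of reported negatives at or below each rescored E-value and read off the threshold where it reaches 0.01.
4. We will measure sensitivity and error on the reserved set, inspecting strong negatives for real structural resemblance.
5. Each trout match will be judged against the threshold of the program that produced it.

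We anticipate an HMMER3 threshold about a thousandfold stricter, but support for that factor is narrow and our measured values take precedence. Changing versions, libraries, filters or reporting limits will trigger recalibration.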